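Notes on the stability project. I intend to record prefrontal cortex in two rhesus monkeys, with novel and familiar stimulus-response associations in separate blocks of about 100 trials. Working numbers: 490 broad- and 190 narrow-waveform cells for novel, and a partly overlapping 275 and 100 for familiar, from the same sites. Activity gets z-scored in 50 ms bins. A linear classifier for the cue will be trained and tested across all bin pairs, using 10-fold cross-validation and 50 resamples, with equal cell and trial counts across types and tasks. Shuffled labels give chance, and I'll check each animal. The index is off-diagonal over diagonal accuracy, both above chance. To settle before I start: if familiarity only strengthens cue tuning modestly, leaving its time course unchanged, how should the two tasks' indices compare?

Your index depends on how well a coding pattern learned in one bin transfers to another. Strengthening that pattern without changing its time course raises diagonal and off-diagonal accuracy together, so the gain largely cancels once you subtract chance from each.

The cancellation isn't exact, because accuracy is nonlinear in signal strength. A diagonal near ceiling would let the off-diagonal catch up and mimic greater stability, while one near chance would make the ratio erratic. With a modest gain and noisy 50 ms bins, I'd expect little distortion during the period of clear cue coding, and the diagonal will show whether you are near either extreme.

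I also considered the partly different cell sets. To create a task difference, one set would need appreciably more sustained coders than the other. You are drawing sizeable, partly shared samples from the same sites and equalizing counts, so I'd expect some sampling scatter but no systematic shift.

The two indices should be about equal within each cell class, with somewhat higher raw accuracy for familiar associations. Go ahead as planned, subtracting chance from both terms and using the same window of reliable decoding for both tasks.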